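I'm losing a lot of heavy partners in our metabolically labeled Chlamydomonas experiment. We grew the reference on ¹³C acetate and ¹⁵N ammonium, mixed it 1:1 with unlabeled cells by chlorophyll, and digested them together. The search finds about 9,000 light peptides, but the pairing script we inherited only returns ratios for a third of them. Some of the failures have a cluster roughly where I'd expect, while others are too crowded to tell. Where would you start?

I'd start by measuring the reference's actual ¹³C enrichment. Chlamydomonas grown in light fixes unlabeled CO₂ alongside acetate, so the heavy envelopes may be lighter and broader than your script expects.

1. Run the heavy reference alone if any remains, or pick 10–20 abundant, uncrowded pairs. Fit their envelopes, starting with nitrogen near the supplier's value and varying carbon. If enrichment is low, have the script sum the predicted envelope, since the fully labeled peak may be undetectable. Also confirm that both acetate carbons were labeled.
2. If enrichment is high, check the script against a few hand calculations. It should add 1.003355 Da per carbon and 0.997035 Da per nitrogen, divided by charge. Exclude carbons and nitrogens added by alkylation; failures concentrated in cysteine peptides reveal that mistake. If the masses disagree and the script uses MATLAB's isotopicdist, try emass instead, since isotopicdist's natural-abundance defaults can misplace nearly fully labeled peaks by several ppm.
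3. Check the ratios in clean pairs. Equal chlorophyll need not mean equal protein, and a weak heavy channel loses the faint peptides first. Normalize to the median, and mix by protein next time.
4. Tackle crowding last, requiring matching charge, coelution and mass within about 5–10 ppm. Longer gradients or high-pH fractionation will help with what remains.

Plotting pairing success against length and intensity is a quick guide: losing long peptides suggests incomplete labeling, while losing faint ones suggests sensitivity. If the envelopes are too broad to rescue, regrow with ¹⁵N alone for about ten doublings.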